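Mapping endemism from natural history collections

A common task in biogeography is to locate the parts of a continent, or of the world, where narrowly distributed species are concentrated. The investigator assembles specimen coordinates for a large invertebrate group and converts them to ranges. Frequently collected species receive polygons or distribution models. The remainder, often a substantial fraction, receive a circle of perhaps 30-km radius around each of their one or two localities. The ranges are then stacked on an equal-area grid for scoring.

The circles deserve attention first, because their area was set by the mapmaker and is usually much less than the species occupies. Under the customary weight of 1/A, where A is range area, one circle counts 35 times as heavily per cell as a range of 100,000 km². Places visited by collectors consequently masquerade as centers of endemism. Imposing a minimum area of two circles still leaves an eighteenfold advantage.

Effective damping needs a much larger scale. Give every species the weight 1/(A + c), beginning at c = 60,000 km², which reduces that advantage to 2.5. Total the weights by cell and outline the top 10% of land. Repeat with 0, 5,000, 15,000, 30,000 and 120,000 km², and select the least damping that removes most circle-sized specks while preserving small, well-established centers. Excessive damping approaches ordinary species richness.

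The starting value is a judgment from map inspection, and poor dispersers or regional maps may need less. Always report which centers change with c, and compare the result with smoothed record density, since some collecting bias survives.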